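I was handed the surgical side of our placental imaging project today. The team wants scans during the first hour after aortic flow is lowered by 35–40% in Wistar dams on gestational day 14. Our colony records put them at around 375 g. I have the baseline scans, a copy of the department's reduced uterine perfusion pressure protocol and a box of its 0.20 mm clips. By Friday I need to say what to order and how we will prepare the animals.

I should start with a 0.43 mm gap and calibrate it against measured flow before we scan any clipped animals. The clips in the box would probably remove at least 85% or so of distal aortic flow, leaving us imaging near-occlusion. The 40% attached to this model does not apply at placement. Pressure is a separate quantity, and the milder tissue deficits seen days later probably reflect compensation that our first-hour scans cannot count on.

These are my steps.

1. I will write the target as a 35–40% fall in distal aortic volume flow immediately after clipping. I can borrow a size only from a calibration with that same vessel, quantity and timing.
2. I will order 0.38, 0.43 and 0.48 mm spacers. The support for 0.43 mm is old, and I want room to move either way.
3. In pilot dams, I will set a transit-time probe below the clip site, on the stretch between the renal arteries and the iliac bifurcation.
4. Keeping anesthesia level, I will record ten minutes before the clip goes on and five minutes after.
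5. I will calculate 100 × (1 − flow after / flow before) separately for each dam. If her baseline were 10 ml/min, I would want 6.0–6.5 ml/min to remain.
6. If less remains than I want, I will widen the gap, and if more remains, I will narrow it. Flow is nonlinear in gap, so I must make small changes and remeasure.
7. I will check hindlimb function, fetal survival and blood pressure afterward.

I also need to tell the team that these dams may not develop the usual hypertension. If we later use lighter animals or a different style of clip, I will have to calibrate again.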